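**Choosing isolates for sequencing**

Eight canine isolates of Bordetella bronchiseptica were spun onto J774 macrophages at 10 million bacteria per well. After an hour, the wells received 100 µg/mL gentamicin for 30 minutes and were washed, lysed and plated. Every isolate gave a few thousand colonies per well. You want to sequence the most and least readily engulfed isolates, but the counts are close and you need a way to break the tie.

Half an hour at 100 µg/mL is a weak treatment for this species, which can need ten times that concentration. True uptake may be only 0.01% of input, so rare extracellular survivors can dominate the counts and make different isolates look alike. More replicates will not remove that bias. Repeat the measurement before choosing.

1. Incubate each isolate's full inoculum in cell-free assay medium with 0.25, 0.5, 1 and 2 mg/mL gentamicin for 30 minutes at 37 °C.
2. Wash away the drug and plate everything. Adopt the lowest dose that repeatedly leaves no colonies for any isolate. Expect about 1 mg/mL, although the evidence for that figure is narrow.
3. Infect at about 100 bacteria per cell for an hour without spinning. Forced contact speeds necrosis, which lets gentamicin in and makes cytotoxic isolates seem poorly engulfed.
4. Before lysis, measure lactate dehydrogenase in the medium. If it exceeds uninfected controls, reduce the inoculum or infection time.

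Rank the isolates by 100 × recovered count / input count, and confirm the extremes by inside/outside staining before sequencing.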